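A sequence can be perfectly recognisable and still go uncounted, because laboratory workflows do not carry all molecules through equally well. In droplet sequencing of single CRISPR-edited cells, long deletions can be underreported although both primer sites survive. Their shortened products are possibly recovered too poorly to satisfy read filters, so edited alleles seem scarcer than in bulk sequencing. Whether a signal exists and whether it arrives are separate questions.

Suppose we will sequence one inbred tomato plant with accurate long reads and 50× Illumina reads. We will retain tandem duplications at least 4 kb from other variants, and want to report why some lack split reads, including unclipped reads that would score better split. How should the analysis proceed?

Here too, an empty count could reflect either the molecule or its passage through the workflow. The junction stands where the deletion product did, and long reads replace the bulk comparison. Assuming faithful recovery would overstate how many junctions match the reference, although product length need not be involved.

Among unsupported human duplications, roughly three quarters have distinguishable junctions that few correct reads span, probably because of poor sequencing. Tomato may differ, so measure both properties. Assemble each allele with 2 kb flanks, at least three closely matching spanning reads and no residual variants. Compute the fraction of read-length breakpoint windows that favour a reference edited to contain the duplication, then tally error-free Illumina crossings. Report fractions below 0.3 as uninformative junctions. Report those of 0.5 or more as probably poorly sequenced when their tallies fall far below those of supported tomato duplications.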